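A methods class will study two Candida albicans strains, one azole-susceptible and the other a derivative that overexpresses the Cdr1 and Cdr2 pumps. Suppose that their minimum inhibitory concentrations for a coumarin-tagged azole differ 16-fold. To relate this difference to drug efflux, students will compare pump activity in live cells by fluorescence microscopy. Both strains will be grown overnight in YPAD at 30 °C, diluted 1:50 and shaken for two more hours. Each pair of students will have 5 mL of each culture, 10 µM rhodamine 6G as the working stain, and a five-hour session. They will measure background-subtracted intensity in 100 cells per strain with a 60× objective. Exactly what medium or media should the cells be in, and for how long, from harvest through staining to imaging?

My first thought is the usual sequence: starve the cells in buffer, load the dye, then add glucose and watch it leave. Cdr1 and Cdr2 need ATP, so staining and imaging in plain PBS could make the strains look alike. But does starvation followed by glucose suit a microscopy class?

It assumes that both strains load equally and recover energy equally fast, and neither has been measured here. Efflux would also continue while students find 100 cells, so brightness could reflect when each slide was photographed. I can avoid both dependencies by keeping the cells fed and the dye present, then measuring accumulation near steady state. That also better resembles the continuous drug exposure behind an MIC.

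Could they simply stay in YPAD? It supplies energy, but it fluoresces and may bind dye. Buffered glucose avoids this and should sustain pumping for an hour. Would free dye swamp the image? It will raise the background, but this cation concentrates in cells, so I expect usable contrast. Its uptake also depends on membrane potential, however, so a dim strain is not by itself proof of pumping.

I would use PBS at pH 7.4 with 2% glucose throughout. Harvest the cells, wash twice in it over about 10 minutes, and resuspend at matched densities. Equilibrate for 10 minutes at 30 °C, add rhodamine 6G to 10 µM, and shake for 30 minutes in the dark. Mount directly in the staining solution and image within 10 minutes at identical settings, staggering the strains.

I am fairly confident that the overexpresser will be clearly dimmer, though there is no reason for the ratio to be 16-fold. My one precaution is a parallel aliquot of each strain in glucose-free PBS with 5 mM 2-deoxyglucose, preincubated for an hour, then stained and imaged in that medium. The gap should narrow if energy-dependent efflux causes it.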